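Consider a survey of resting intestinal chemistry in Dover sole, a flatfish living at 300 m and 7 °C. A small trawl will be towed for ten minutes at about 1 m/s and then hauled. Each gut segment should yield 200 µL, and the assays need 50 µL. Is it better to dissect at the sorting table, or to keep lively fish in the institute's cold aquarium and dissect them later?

Sample volume often limits such work, but here there is a fourfold margin. More important is that the collecting gear sweeps the animal through the medium in which it lives. Forced movement can drive that medium into a body passage, changing the near end more than the far end and imitating a process that acts along its length.

Seawater entering a sole would raise anterior Na⁺, Cl⁻ and osmolality and dilute Mg²⁺, so the investigator would overstate absorption along the intestine. This probably occurs in angled fish during an ascent of only eight minutes, even with no swim bladder. A net may act differently from a hook, so the design should test for it.

Choose the aquarium for the resting estimate, and dissect some equally lively fish at the table as a capture-affected comparison. Transfer the others at once to aerated seawater at 7 °C. Sample in batches from about nine days until values stabilise, leaving each batch unfed and unhandled for at least four days. If seawater is entering, anterior osmolality should clearly exceed plasma osmolality on deck and nearly match it after recovery.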